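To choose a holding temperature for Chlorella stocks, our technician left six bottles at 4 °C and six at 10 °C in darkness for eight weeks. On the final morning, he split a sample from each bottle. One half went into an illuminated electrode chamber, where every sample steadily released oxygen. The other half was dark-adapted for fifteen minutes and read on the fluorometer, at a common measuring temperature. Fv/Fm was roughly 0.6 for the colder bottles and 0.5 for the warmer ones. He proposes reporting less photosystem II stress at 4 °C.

Go ahead with the Fv/Fm comparison as he proposes. The ratio becomes misleading when it is the sole evidence of activity after prolonged storage, because cells can go on giving variable fluorescence when they no longer sustain electron flow. Here, material from every bottle released oxygen under illumination on the morning of the readings. That oxygen comes from water splitting at photosystem II and requires continuing electron transport, so activity is already established and Fv/Fm can serve its normal purpose as a stress indicator.

He should subtract the medium blank from the minimum and maximum signals, Fo and Fm, and work out (Fm − Fo)/Fm. Any repeat readings should be averaged within a bottle, leaving six independent values per temperature. He can then plot those values and estimate the difference between the means with a 95% confidence interval.

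If the interval excludes zero, the report can say that both sets of stocks were photosynthesising after eight weeks and that colder storage preserved a higher maximum photosystem II efficiency. No further measurement is needed for that conclusion.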